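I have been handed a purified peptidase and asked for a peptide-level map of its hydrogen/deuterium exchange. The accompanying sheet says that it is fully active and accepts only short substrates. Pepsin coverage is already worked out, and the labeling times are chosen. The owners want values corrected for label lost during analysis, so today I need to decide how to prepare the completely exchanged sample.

My default is hours in deuterated 6 M guanidine, but unfolding molecules might become substrates for those still active, whatever their usual size preference. I would lose peptides containing the residues it targets. I will therefore saturate half with an active-site inhibitor, verify inhibition, and only then denature both halves. The blocked half covers vulnerable peptides. The untreated half may preserve the catalytic peptide, which covalent inhibition can make undetectable at its normal mass. The evidence covers just one enzyme, so I will check both against the undeuterated run for losses that inhibitor prevents.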